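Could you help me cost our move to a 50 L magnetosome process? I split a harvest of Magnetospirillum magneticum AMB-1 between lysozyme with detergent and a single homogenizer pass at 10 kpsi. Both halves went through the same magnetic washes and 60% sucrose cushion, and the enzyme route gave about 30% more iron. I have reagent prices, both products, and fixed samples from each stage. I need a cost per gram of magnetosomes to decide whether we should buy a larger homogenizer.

The iron in your final tubes arrives by two routes. Cells that break contribute their crystals, while their other iron washes away. Cells that stay whole can be collected by the magnet, sink through the sucrose, and contribute everything they contain. Since magnetite may be only 25–45% of cellular iron, a retained cell supplies about two to four times as much iron as a broken one. Dividing cost by total iron could therefore reward the process that releases less product.

1. Start with your fixed samples, because they matter most. Apply a permeant DNA stain and count cells in equivalent volumes from before and after lysis. The surviving fraction is u.

2. For each route, compute the inflation factor B = 1 + k × u / [f × (1 − u)]. Use 0.25 to 0.45 for f, the magnetite share of cell iron, and 0 to 1 for k, the recovery of cells relative to free magnetosomes. At 90% lysis and equal recovery, B is about 1.25–1.45. That would cover your entire 30% advantage.

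3. Look for whole bacteria in both products by electron microscopy, covering many fields at low magnification.

4. Take two aliquots of each product. Sonicate one thoroughly, cold and in pulses, then rewash both. If sonication removes cells and extra iron together, carryover is the likely explanation.

5. Wherever cells remain, disrupt and purify again before repeating the iron assay. Include that additional work in the route's cost.

6. Divide each cost by the yield of clean product, using 1.38 g of magnetite per gram of iron.

Use B only to set provisional cost ranges, as it is an estimate that has not been validated experimentally. If the yield gap falls within the plausible bias, do not count it as a saving. I would expect to favor homogenization at 50 L because it scales well and preserves chains.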